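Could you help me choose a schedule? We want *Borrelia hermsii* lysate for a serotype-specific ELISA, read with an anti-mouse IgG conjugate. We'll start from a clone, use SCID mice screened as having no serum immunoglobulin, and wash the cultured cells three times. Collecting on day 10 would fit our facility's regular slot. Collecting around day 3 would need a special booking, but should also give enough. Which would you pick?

Mouse IgG carried into the lysate would normally raise fears of background, but your screened animals have none to contribute.

I'm more interested in how long you leave a changeable population to multiply. Taking away whatever kills the original type lets that type survive, but does nothing to stop it producing different offspring.

Your founder will be spared by the lack of antibodies while spontaneous gene conversion adds other serotypes. Wells coated with that mixture might bind sera raised against other Vmps, which you would mistake for cross-reaction. How much the readings would shift hasn't been measured.

Make the special booking. By day 10, most cultures from SCID mice are likely to show both founder and variants on ordinary typing. This rests on little evidence, and nobody knows why it outruns the calculated expectation. Day 3 is provisional too, since the evidence for undetectable switching then comes from mice with intact immunity.

Save DNA from your typed inoculum, and confirm the day with serial pilot samples. Culture as briefly as possible, then run each culture's vmp expression-locus amplicon, cut and uncut, beside the reference. Pool those with no extra bands or overlapping sequence peaks, and confirm the protein by immunoblot.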